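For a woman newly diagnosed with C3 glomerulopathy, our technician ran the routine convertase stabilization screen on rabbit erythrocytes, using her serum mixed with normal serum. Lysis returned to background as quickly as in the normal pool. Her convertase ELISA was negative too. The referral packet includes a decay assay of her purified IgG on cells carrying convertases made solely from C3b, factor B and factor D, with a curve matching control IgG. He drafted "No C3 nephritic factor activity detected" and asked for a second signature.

The negative report is appropriate. A whole-serum screen can miss a nephritic factor that stabilizes the convertase only when properdin is absent, because serum supplies properdin. When that screen is the only functional evidence, repeating it with properdin blocked is worthwhile. Here, however, the referral assay contained no properdin, and her IgG still failed to slow decay. Properdin cannot have hidden activity in that assay, so the usual review is enough.

1. Confirm that patient and normal serum were mixed in equal volumes. This replenishes C3, so that consumption in the patient does not prevent convertases from forming.

2. Confirm that convertases were assembled under C5 blockade and that lysis was developed in a second step. This separation lets lysis report how much convertase remained at each time.

3. Inspect the time course. Early lysis should show that convertases formed, and the positive control should persist after the normal pool reaches background, usually at around 30 and 40 minutes.

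4. Average her lysis at those two times and divide it by the corresponding mean for pooled normal serum from the same run.

5. Compare that ratio with the cutoff, which is the healthy donors' mean ratio plus three standard deviations. Check that no outlying donor has inflated it.

6. Verify that her own C3b-only signal was subtracted in the ELISA, and that the referral assay has the right patient identifiers and valid controls.

If these checks pass, countersign the report and list the assays performed. There is no subtype to assign and no binding signal to titrate, and a run with a properdin inhibitor would revisit a question already answered. The result concerns C3 nephritic factor activity in these samples, so the rest of her complement workup should continue as planned.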